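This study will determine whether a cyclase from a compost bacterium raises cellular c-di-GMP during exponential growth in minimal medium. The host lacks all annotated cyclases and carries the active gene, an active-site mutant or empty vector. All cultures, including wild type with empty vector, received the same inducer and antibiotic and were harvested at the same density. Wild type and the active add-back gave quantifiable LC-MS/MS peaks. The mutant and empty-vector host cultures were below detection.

The analysis will use the ordinary comparison of active enzyme with inactive mutant. That comparison overstates the rise when the host retains a pool, perhaps from a pseudogene with a surviving catalytic domain, and the dead protein suppresses it. Evidence for this behavior is limited and mixed, so each host should be checked with empty vector. Here that culture is already undetectable under matched conditions, leaving no measurable pool for the mutant to conceal.

We will normalize each measurement and the detection limit to total protein. For the active add-back, we will report the mean, A, and its confidence interval across biological replicates. With detection limit L, the estimated increase lies between A minus L and A, and the fold increase is at least A divided by L. Both negative controls give the same bounds.

The host will be described as having no detectable accumulation during exponential growth in this medium, with L stated. That description will not be extended to other conditions. No search for additional cyclases is needed to answer this question.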